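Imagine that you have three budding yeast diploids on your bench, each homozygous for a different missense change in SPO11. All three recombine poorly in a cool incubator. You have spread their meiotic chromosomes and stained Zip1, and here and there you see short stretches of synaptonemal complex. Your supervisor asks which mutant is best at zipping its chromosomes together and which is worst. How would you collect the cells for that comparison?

Synapsis in these mutants depends on how long prophase lasts. Hold cells there for days by deleting NDT80, and one nearly asynaptic mutant may show complex in almost every nucleus while its neighbor hardly changes. You would have plenty of nuclei, but possibly the wrong ranking.

So let meiosis run with NDT80 intact. Follow each culture at the same temperature, and collect it when prophase nuclei peak. Then let Red1, which vanishes by the first division, do your staging. Take a hundred Red1-positive nuclei and ask how many contain at least two Zip1 lines.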